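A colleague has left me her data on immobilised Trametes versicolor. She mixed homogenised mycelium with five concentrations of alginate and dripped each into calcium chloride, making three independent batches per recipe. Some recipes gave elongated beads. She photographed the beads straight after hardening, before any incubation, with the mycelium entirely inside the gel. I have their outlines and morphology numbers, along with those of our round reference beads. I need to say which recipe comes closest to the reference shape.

My only question before sorting by morphology number is whether something could improve these particles while also roughening their outlines. That can happen in growing fungal pellets during partial rescue. Healthy hyphae emerge unevenly, solidity declines along with aspect ratio, and a score that goes roughly as (solidity/aspect ratio)^1.5 barely responds.

These beads were photographed before the fungus could grow out, though. Every outline is a gel surface, so hyphal outgrowth plays no part in it. A dent or tail that lowers solidity is simply a badly formed bead, and I want it penalised just as I want elongation penalised. The ordinary score therefore measures what I was asked about. Its indifference to size is fine too, since the request concerns shape.

I will take the mean morphology number of each batch and plot the three batch means for every alginate concentration beside the reference. Intervals will come from the batches, because beads dripped together are not independent preparations. I will recommend the recipe nearest the reference and name any other that is too close to separate.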